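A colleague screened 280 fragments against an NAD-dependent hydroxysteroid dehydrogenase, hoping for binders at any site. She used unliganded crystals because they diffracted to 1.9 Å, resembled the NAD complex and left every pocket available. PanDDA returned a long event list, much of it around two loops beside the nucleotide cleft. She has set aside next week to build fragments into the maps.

Those events may well be loop motion. Without NAD, its binding loops can differ between crystals, flooding PanDDA with false events despite excellent resolution and a familiar fold. Before building, she should check whether solvent-only crystals produce them too.

Welcoming hits anywhere does not require an empty cofactor pocket, whose ligands are likely to be unselective. She should co-crystallize with saturating NAD, trying 5 mM first. Improvement is not established for every enzyme, so she should confirm ordered loops and a quiet background in about 40 mock-soaked crystals, then repeat the screen.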